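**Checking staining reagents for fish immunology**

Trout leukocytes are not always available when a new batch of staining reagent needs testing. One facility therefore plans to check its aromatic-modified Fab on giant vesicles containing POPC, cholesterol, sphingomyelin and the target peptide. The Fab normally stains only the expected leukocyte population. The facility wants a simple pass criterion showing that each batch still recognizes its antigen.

Most people would pass any batch that produces bright rings. However, even an inactive batch might do so, because aromatic conjugates can stick to uncovered, cholesterol-rich bilayers. On cells, surface carbohydrates probably prevent this.

Supply an artificial covering with DSPE-PEG2000. Try 0–5 mol% in vesicles lacking peptide, and select the minimum that lowers conjugate staining to that of unmodified Fab. Roughly 3 mol% is a starting estimate with limited support. At the selected level, pass batches that stain epitope vesicles while leaving blank and alanine-mutant vesicles dark.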